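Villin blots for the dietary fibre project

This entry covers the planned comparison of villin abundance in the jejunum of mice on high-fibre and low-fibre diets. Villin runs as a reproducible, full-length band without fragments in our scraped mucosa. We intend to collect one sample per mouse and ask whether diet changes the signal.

A fragile transporter such as LAT4 can be too degraded to blot in scrapings, and then cold isolation of washed villi is worth the extra time and tissue. Our scrapings already yield intact villin, so the routine method stands.

1. Open, rinse and scrape the jejunum on ice, because cold slows proteolysis.
2. Lyse promptly with protease inhibitors to protect the extracted protein.
3. Load equal protein from both diets on each gel, so that transfer differences do not mimic a diet effect.
4. Normalize villin to the loading control and compare the diets as usual.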